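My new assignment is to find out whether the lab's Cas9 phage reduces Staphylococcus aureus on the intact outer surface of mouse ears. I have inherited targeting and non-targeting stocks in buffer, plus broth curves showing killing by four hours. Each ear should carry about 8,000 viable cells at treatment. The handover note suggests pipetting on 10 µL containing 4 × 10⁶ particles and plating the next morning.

That is 500 particles per cell, but the drop will be gone in about 15 minutes, and killing needs four hours even in broth. Getting DNA inside may achieve nothing if the cells are then too dry to make Cas9.

I will blend each dose into about 40 µL of antimicrobial-free hydrogel, spread it and leave it wet. First I will check that ears stay moist for four hours despite grooming. My comparison will be non-targeting phage in the same gel. Since the drying explanation is only probable, I will also run both phages in buffer to see whether the vehicle matters.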